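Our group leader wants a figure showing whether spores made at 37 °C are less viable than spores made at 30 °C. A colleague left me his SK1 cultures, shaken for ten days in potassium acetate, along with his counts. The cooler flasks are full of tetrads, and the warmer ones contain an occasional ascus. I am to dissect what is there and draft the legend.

A quick figure would imply that 37 °C all but abolishes meiosis, and would base viability on a few exceptional cells. SK1 sporulates poorly in liquid at that temperature, but most cells form asci on solid medium. I'll keep 37 °C and start again, spreading three independent YPD overnights, resuspended in water, on acetate agar for ten days. The 30 °C controls go on agar too. Then I'll dissect about 24 tetrads per condition, and my legend will name the method and say that incomplete asci were excluded.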